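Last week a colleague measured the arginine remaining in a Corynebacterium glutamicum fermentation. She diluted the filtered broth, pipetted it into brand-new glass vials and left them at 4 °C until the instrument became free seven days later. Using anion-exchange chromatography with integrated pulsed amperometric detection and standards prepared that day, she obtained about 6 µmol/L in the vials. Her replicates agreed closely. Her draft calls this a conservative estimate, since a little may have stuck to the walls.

The estimate is probably high. Unwashed glass adds a peak that co-elutes with barely retained arginine, growing from around half a µmol/L to two or three over a refrigerated week. Fresh standards miss this growth. Those sizes are tentative, so she should inject water from identical vials, fresh and stored for seven days, before assuming any loss. If the stored blank equals b µmol/L of arginine, the bias at true concentration C is about 100 × b/C percent. Unless C exceeds 20b, she should remeasure from the original broth using polypropylene throughout.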